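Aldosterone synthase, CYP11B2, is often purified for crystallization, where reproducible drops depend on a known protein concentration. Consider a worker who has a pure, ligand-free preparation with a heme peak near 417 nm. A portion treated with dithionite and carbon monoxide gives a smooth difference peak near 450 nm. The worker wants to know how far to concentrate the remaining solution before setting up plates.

Measure the enzyme in its substrate-saturated ferric state, without dithionite. Add 400 µM 11-deoxycorticosterone to about 1 µM protein and scan against a matched blank. The peak should move to about 392 nm, lose its low-spin shoulder and remain unchanged by additional steroid. With ε393 = 96 mM⁻¹ cm⁻¹ and a 1 cm path, the micromolar stock concentration is A393 × dilution factor / 0.096. This general P450 coefficient suits only pure preparations and does not exclude inactive heme.

Avoiding reduction matters because CYP11B2, like its relative CYP11B1, is incompletely reduced by dithionite. Molecules left oxidized never bind CO, so even a well-shaped difference peak understates the amount present.

For wild-type CYP11B1, substrate fails to solve this problem, but substituting 5 mM Cymal-5 permits full conversion. That remedy remains unproven for CYP11B2. To test it, treat a separate portion with Cymal-5, dithionite and CO, and look for an absolute peak near 448 nm without bands at 392 or 420 nm. Only then accept (ΔA450 − ΔA490) × dilution factor / 0.091 as more than a minimum.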